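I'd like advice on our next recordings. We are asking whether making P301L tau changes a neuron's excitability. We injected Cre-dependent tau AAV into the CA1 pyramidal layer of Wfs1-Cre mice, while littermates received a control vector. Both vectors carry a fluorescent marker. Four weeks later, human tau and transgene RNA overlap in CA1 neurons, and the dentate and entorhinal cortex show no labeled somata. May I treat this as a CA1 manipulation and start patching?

Go ahead and patch fluorescent CA1 pyramidal cells in both groups. Depth can redirect tau in this line when the source is the medial entorhinal cortex: at AP −4.85 and ML +3.45 mm, DV −3.3 mm favors CA1, whereas −3.7 mm favors the dentate. Your vector went directly into CA1, whose neurons express Wfs1, so no entorhinal projection determines the destination. You need no comparison of entorhinal depths. Apply the same current steps to both groups, treat the mouse as the experimental unit, and describe the manipulation as local CA1 expression.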